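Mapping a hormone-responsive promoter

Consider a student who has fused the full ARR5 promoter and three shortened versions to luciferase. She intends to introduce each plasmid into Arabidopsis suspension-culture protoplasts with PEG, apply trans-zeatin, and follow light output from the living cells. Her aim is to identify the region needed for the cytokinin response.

The decisive choice is the interval between transfection and treatment. Each plasmid is expressed before hormone arrives, and an overnight rest raises the background enough to conceal most of the induction, probably because existing luciferase swamps newly made enzyme. Intact and disabled promoters may then look alike, although endogenous target genes remain inducible. Dividing by baseline readings does not restore the contrast.

The assay therefore begins on the day of transfection. Rest the washed cells for about 6 hours at 25°C. Distribute each preparation into at least four wells per condition, supply D-luciferin at 200 µM, and record at 5-minute intervals. One hour later, give 1 µM trans-zeatin or mock and resume immediately. Fast promoters peak within roughly 1 to 2 hours, and recording may last up to 10.

For each construct, confirm matching baselines and calculate the area under each post-treatment curve (AUC). Report AUC(treated)/AUC(mock) alongside AUC(treated) − AUC(mock).

This schedule derives from a single culture, and weak promoters may need 8 hours. Compare 4, 6 and 8 hours with overnight before declaring a fragment inactive.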